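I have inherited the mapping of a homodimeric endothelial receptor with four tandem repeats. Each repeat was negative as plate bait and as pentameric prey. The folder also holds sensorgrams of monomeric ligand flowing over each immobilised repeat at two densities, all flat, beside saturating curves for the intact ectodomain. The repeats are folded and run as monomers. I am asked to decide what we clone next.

If I had only the plate results, I would hold off cloning, because a domain taken from a homodimer can fail there and still bind normally by surface plasmon resonance. But those sensorgrams are that very test, covering every repeat, with higher density and a working positive control. These negatives are therefore not peculiar to the plate, and folding and oligomeric state have been checked. I will go ahead with pairs 1–2, 2–3 and 3–4, plus forced dimers of the single repeats, and compare their binding with the intact ectodomain's.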